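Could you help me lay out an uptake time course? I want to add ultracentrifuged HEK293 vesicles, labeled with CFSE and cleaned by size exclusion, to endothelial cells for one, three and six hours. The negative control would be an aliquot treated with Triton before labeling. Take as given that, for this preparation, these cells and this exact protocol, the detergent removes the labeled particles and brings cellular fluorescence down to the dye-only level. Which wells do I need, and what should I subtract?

Your Triton aliquot is a suitable negative control. I would object if its emptiness were merely assumed, since ultracentrifuged 231-Br vesicles briefly exposed to Triton before CFSE and a column still give puncta on cells with no evident drop in signal. But your treatment removes the labeled particles and reaches the dye-only level with the very material and protocol you will use. That is what qualifies it as a blank.

Divide the preparation into mock and detergent halves, keeping the established detergent amount, particle concentration, time and temperature. Label and purify the halves identically. At each time point, use replicate wells for both, dosed with equal eluate volumes, together with your routine buffer, dye-only and processed unconditioned-medium wells. Wash and image everything with the same settings.

Calculate mean fluorescence per cell in each well, then subtract the detergent mean from the mock mean for the matching time. A new purification, label or treatment order would call for fresh validation. You are changing none of them, so run the time course with the Triton sample as your blank.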